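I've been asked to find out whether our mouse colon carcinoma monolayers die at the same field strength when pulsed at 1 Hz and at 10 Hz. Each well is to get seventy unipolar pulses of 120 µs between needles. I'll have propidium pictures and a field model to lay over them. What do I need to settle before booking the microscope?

Ordinarily I'd use two thin needles and stain tomorrow, but these trains make a thin cathode bubble, and my model has no gas in it. Waiting can also push the threshold upward, since lesions are biggest at 2–4 hours and sometimes shrink afterward.

Labs don't all find this, so I'll look for bubbles and compare extra wells at 24 hours, adjusting if needed. For both rates, I'll fit a 1.2-mm cathode, model that geometry, and scale the 1-V border field by my voltage. I'm booking the microscope for three hours after pulsing.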